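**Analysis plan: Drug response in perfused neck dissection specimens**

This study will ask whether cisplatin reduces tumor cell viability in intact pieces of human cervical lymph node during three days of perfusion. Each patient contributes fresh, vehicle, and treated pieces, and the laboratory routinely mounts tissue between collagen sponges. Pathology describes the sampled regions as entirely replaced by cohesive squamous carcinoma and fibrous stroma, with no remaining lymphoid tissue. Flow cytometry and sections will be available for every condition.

A hasty result would attribute all day-three death to cisplatin, although surgery, culture, and dissociation each kill cells. The primary comparison will therefore be with the same patient's vehicle culture.

It would also be hasty to change the mount because the specimens are labeled lymph node. Sponges perform poorly when tissue consists of loosely held lymphocytes, which are flushed out as viability declines, and such tissue calls for 0.5% agarose embedding. Our samples contain cohesive carcinoma and no lymphoid tissue, and the endpoint concerns epithelial cells joined to one another. We will retain the sponges and interpret viability in the standard way.

1. **Allocation.** We will cut 3 mm cubes, avoiding visible necrosis, and assign them randomly to the three conditions.

2. **Culture.** Each chamber will hold four cubes between sponges. Medium volume, pump settings, and harvest time will be identical across cultured arms.

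3. **Measurement.** Two cubes per condition will be dissociated and stained with an epithelial marker, Annexin V, and DAPI. Viability is the proportion of epithelial cells negative for both death stains.

4. **Culture quality.** We will report vehicle viability divided by fresh viability for every patient. Any exclusion threshold will be fixed before treated samples are examined.

5. **Primary endpoint.** The response is treated viability divided by vehicle viability, with values below one indicating a drug effect.

6. **Histology.** The other two cubes will be sectioned. A reader unaware of treatment will score tumor content and apoptosis, as a check on selective cell loss during dissociation.

7. **Summary.** Each patient contributes one ratio. We will average the log ratios, calculate a 95% confidence interval, and convert back to the ratio scale, displaying individual values as well.

Conclusions will be confined to short-term response in culture, since this design does not test prediction of clinical benefit.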